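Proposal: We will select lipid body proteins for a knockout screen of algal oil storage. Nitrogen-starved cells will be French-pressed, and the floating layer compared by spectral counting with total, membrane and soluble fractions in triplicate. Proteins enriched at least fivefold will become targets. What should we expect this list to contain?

Review: One threshold decides what is ever studied. Such rules omit real cases that lack the favoured trait, and the survivors then seem to confirm it. Sorting mutated B cells by the marker GL7 similarly misses cells that have probably shed that trait while maturing.

Expect many doubtful proteins, and possibly no major coat protein. In crude material it can show no enrichment over any control, perhaps because debris dilutes it and some escapes into the controls. Your screen could omit the droplet's principal protein.

Admit the top 10% by length-normalised abundance regardless of ratio, remove obvious contaminants, and check localisation from the top down, since this ranking rests on limited evidence. Don't let starvation induction or predicted anchors overrule it. Provided droplets are intact and the coat protein abundant, neither recalibrate on its ratio nor discard the preparation.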